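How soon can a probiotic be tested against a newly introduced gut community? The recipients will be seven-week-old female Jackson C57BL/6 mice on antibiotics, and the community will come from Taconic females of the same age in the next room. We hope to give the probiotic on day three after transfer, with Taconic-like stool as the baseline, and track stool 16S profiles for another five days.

Most people would first try a gavage, perhaps of caecal contents for a stronger start. Work backwards from the baseline to see why that falls short.

Each pellet records the community as it stands that day. A donor-like baseline therefore requires that the time to donor resemblance be no greater than the time to intervention, here three days. For Taconic bacteria in these recipients, the first quantity is about seven days with either faecal or caecal gavage. Probiotic effects would be mixed with roughly four more days of assembly, concealed by a bacterial load that recovers within one. With co-housing, stool resemblance takes one day, so the condition holds, although some early signal could be material in transit.

So follow antibiotics with a day on plain water, then house each recipient with an untreated Taconic female, using fresh cages and autoclaved food, water and bedding. Rehearse with a few pairs for four weeks, including day three, checking donor and native 16S variants against both untreated colonies. Give the probiotic with the donors still in place.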